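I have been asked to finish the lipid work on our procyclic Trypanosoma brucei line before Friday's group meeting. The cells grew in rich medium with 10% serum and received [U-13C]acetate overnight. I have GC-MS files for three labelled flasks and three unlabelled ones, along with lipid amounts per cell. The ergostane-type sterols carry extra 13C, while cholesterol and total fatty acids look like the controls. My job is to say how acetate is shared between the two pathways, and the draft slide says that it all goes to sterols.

My instinct is that fatty acids, being plentiful, should take the most acetate and label best. But serum can fill that pool, so its size tells me nothing about synthesis. Size is actually the denominator of what I measured. With five to ten times more fatty acid than sterol, equal incorporation would give five to ten times less excess enrichment, which could vanish into the natural 13C background. The slide has to wait.

First I will divide the tracer carbon each pool might plausibly gain by its total carbon. That incorporation figure must be independent of my flat signal, so I can provisionally give fatty acids as much as the sterols received. If the predicted excess approaches the scatter among my unlabelled flasks, I need 14C, which has almost no natural background.

For that, I will incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Glucose, threonine and leucine must match across flasks, since other carbon sources can shift the split. I will extract the lipids, transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour, separate methyl esters from sterols by thin-layer chromatography, and count both bands.

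Incorporation is band dpm divided by the medium's dpm per nmol of total acetate, nominally 1,110, then normalised to hours and cell number. This gives retained label only, omitting other precursors and carbon lost along the way.

Parallel 13C flasks will show which sterols are made, with each plotted separately. Imported cholesterol should stay flat, while labelled endogenous sterols confirm uptake. I will report fatty acid enrichment as below detection and use the detection limit times pool carbon only as an upper bound to compare with the counts.

Dilution is the likely explanation, but it is unproven. Delipidated serum or longer labelling would help me check it.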